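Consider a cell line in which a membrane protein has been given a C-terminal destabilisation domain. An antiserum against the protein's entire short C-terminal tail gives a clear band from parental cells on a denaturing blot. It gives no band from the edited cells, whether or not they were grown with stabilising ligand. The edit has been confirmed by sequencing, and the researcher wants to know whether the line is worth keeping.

Question 1. Most people would first add more ligand or load more lysate. Why might neither help?

Answer. Both assume that the fusion is scarce, when it could be abundant but invisible. A tail antiserum may rely on a few epitopes that need the free carboxyl terminus. Fusion removes that terminus despite preserving every residue, and denaturation cannot restore it. This explanation is unproven and the failure's frequency is unknown, so each serum needs testing.

Question 2. Which experiment settles the matter?

Answer. Run parental lysate beside edited lysates, with and without ligand, on duplicate blots. Probe one with the antiserum and one with an antibody against a distant region. Look in ligand-treated cells for a band at native mass plus tag mass. If only the second antibody finds it, the antiserum is blind to the fusion. If neither does, expression remains unconfirmed.

Question 3. What would show that the line is useful?

Answer. The visible fusion must decline without ligand, which is not guaranteed. Calculate 1 − (signal without ligand / signal with ligand) from loading-normalised bands, using dilutions of ligand-treated edited lysate to establish linearity and the detection limit.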